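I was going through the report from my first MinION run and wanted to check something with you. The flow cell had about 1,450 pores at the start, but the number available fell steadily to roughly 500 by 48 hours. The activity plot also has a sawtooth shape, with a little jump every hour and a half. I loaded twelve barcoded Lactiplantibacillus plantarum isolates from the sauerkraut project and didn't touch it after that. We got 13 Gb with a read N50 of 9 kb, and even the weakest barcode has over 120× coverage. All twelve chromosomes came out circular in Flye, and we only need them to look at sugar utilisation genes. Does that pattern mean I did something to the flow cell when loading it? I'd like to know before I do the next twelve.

No, that's a normal, healthy run, and nothing in it suggests a loading mistake.

Pores gradually block or wear out, so going from 1,450 to 500 over 48 hours is expected. The sawtooth comes from MinKNOW's pore scan, which runs every 90 minutes by default and switches each channel to its best available pore. Loading damage usually shows up as a sharp drop between the flow cell check and the first scan, or as a dead patch on the channel map.

Load the next twelve the same way. You could also get more from each flow cell:

- Stop once the weakest barcode reaches about 200 to 250 Mb, or 60 to 75×, which is plenty for these assemblies. You'll probably be there within a day.
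- Wash the cell afterwards and keep it in storage buffer in the fridge. Check it before reuse, and switch barcodes if you can to avoid carryover. Around 800 pores should comfortably handle another twelve.

Your current genomes are ready for annotation, for example with Bakta and then dbCAN. Include the smaller contigs, since L. plantarum can carry sugar utilisation genes on plasmids. If a gene of interest looks frameshifted, check the reads before calling it inactive, because a homopolymer error can mimic a real mutation.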